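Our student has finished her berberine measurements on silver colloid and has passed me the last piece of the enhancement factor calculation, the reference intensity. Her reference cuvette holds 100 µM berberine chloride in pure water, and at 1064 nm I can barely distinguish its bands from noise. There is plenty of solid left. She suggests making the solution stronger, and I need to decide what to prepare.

I will raise the concentration, starting at 2 mM and making sure everything dissolves.

More berberine can mean less signal when it is aggregating silver particles, because the dose changes the clusters responsible for enhancement. That is why about 1 µM beats 10-100 µM in salt-free hydroxylamine-reduced colloid. This cuvette contains only berberine and water. With no particles to aggregate, ordinary Raman intensity should be approximately proportional to concentration, and her suggestion is right.

I will record the clear solution and a water blank with the laser power and geometry she used for SERS. If I need longer exposures, I will express all intensities per second. After subtracting the blank and baseline, I will integrate the region corresponding to her 1242-1308 cm⁻¹ band. A twofold dilution should give about half the area, which is the routine linearity check.

Then I will give her I_Raman and the exact c_Raman for (I_SERS/c_SERS)/(I_Raman/c_Raman). The reference does not have to match her SERS concentration, because the formula divides each intensity by its own.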